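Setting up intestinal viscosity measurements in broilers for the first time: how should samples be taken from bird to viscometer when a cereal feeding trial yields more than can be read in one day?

Stagger the kill so that you only sample as many birds as you can read fresh that day. Take complete blocks, with every treatment represented each day, and include day in the analysis. Allow about 10 minutes per sample with cleaning, or 30 to 40 a day, and rehearse on spare birds.

Keep birds on feed with the lights on, because empty guts yield little. Immediately after killing, gently squeeze out the jejunum (end of the duodenal loop to Meckel's diverticulum) without rinsing, keeping any ileal contents separate. Mix, pooling two or three birds per pen if needed, and put about 2 g on ice. Spin within 30 minutes at 12,000 g for 5 minutes. Read 0.5 mL of supernatant on a cone-plate viscometer at 40°C, ideally within two hours, using a common shear rate with torque between 10 and 100%. Check a standard oil daily.

If the kill date is fixed, pooling by pen may make one day enough, and the pen is your replicate anyway. Failing that, spin everything fresh and hold the supernatants at 4°C overnight, or snap-freeze them for longer storage at -80°C and thaw once. Enzymes keep working in the fridge and freezing can aggregate polymers, so either may shift diets unequally. Compare fresh and stored aliquots from each diet first, then treat all samples alike. With barley or oats, freezing may hide the diet effect, so include thawed aliquots from every diet heated in sealed tubes at 80°C for 10 minutes and cooled, which may redissolve the beta-glucan.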